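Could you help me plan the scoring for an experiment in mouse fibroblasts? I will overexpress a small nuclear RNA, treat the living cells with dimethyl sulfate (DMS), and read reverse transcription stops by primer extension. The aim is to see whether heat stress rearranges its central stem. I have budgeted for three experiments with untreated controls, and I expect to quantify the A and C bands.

Score the uridine bands too, and keep any that exceed the untreated control in all three experiments as possible pseudouridines. In human telomerase RNA overexpressed in HEK293 cells, such stops often coincide with pseudouridine, probably because it reacts with DMS more readily than uridine. Results differ between labs, and yours is another RNA in another species, so treat this as a reason to check. Scoring only A and C would discard the clue, while calling a U band a rearranged stem could mislead you.

Compare the positions with known modification sites. Then treat RNA from cells that never saw DMS with the carbodiimide CMCT, strip the adducts from ordinary G and U at pH 10.4, and extend your primer. Run cellular RNA without CMCT and a CMCT-treated unmodified transcript alongside.

A stop confined to CMCT-treated cellular RNA indicates a probable pseudouridine. With no stop, consider local environment, and if either control shares the stop, leave the site unassigned.

Model the stem from A and C, and report the uridines separately with their CMCT results.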